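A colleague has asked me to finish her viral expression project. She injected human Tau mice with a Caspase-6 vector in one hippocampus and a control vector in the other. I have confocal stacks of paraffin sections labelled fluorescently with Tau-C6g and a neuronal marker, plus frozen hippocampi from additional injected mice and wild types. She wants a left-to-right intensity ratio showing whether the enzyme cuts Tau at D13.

What would that ratio measure? Both sides contain human Tau, so neither tests specificity. In paraffin sections, Tau-C6g can bind something unidentified even where its epitope is absent, and injection might alter that target too. Sharper optics will not identify it. To trust these conditions, I would need blank wild-type sections and loss of signal on preadsorption.

My effort should go into westerns of the denatured frozen samples, with each side loaded separately at 20 µg. The essential reference is 200 ng of recombinant human Tau exposed to 330 ng of active Caspase-6 at 37°C, sampled at one and four hours. Tau-C6g must recognize that while leaving the starting protein undetected. I would believe a band of Tau's size that wild-type tissue lacks, and credit the vector only if it exceeds the control side.

I should also warn her that two blank lanes would settle nothing. The blot has not been shown to catch cleavage in living mice and can miss even deliberately cleaved brain Tau. I will digest some heat-cleared human Tau lysate to see whether that happens in my hands.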